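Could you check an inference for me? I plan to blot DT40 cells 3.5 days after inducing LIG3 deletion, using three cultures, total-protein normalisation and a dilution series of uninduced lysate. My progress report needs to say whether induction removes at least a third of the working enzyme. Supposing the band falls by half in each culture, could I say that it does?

Most people would ask about uneven loading or saturation, but your normalisation and dilution series cover those.

More interesting is that you infer function from presence, which tends to flatter whatever remains. In ageing mutant flies, a membrane stain shows full-length nerve branches even as their synapses deteriorate. Likewise, the LIG3 band can persist, for unknown reasons, after ligation collapses on days 2 to 3. Laboratories disagree on this, so anyone timing depletion should check with whole-cell plasmid joining, which mainly measures LIG3.

To hurt you, though, the error would have to undermine a claim of minimum loss. If some of your remaining band is inactive enzyme or a cross-reacting protein, even less working LIG3 survives, and "at least a third" still holds. Run the blot as planned, and if the band halves, report that your threshold is met.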